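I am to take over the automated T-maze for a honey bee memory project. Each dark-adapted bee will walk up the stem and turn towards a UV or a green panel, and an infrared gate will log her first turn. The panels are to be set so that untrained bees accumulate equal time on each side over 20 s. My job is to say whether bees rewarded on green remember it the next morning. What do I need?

My gate scores entering, whereas that calibration also counts staying. Walking honey bees pick time-matched UV first only about a third of the time and favour it later, so green would look remembered without any training.

I'll therefore calibrate on first turns across several intensity ratios, beginning with brighter UV, though that fix is unproven. With fresh bees, I'll check the turns and, separately, film occupancy through the 20 s. Controls will get identical light exposures without paired reward. I'll conclude that there is memory only if trained bees turn towards green more often than those controls.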